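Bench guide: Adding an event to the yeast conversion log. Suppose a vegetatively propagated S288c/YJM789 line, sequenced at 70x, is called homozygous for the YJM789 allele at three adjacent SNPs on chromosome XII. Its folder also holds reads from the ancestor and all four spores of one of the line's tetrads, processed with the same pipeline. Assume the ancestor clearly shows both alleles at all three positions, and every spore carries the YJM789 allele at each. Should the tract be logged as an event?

Tracts below ten SNPs are doubtful when diploid reads are their only support, since some of their calls can conflict with spore genotypes. Here the spores supply independent confirmation.

1. Record the ancestor's genotypes. Both alleles are detectable at all three sites, so the homozygosity is new.
2. Record the 4:0 segregation. True loss of heterozygosity gives this pattern, whereas heterozygous sites would segregate 2:2. No further assay is needed.
3. Log the tract as one confirmed three-SNP event and include it in the line's count.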